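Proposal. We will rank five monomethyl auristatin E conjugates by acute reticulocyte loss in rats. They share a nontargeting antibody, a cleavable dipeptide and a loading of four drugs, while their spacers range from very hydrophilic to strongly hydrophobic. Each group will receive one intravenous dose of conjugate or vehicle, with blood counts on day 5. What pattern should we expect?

Review. Antigen binding in the marrow might be a concern, but your antibody is nontargeting. I looked harder at the single early reading, since a short deadline makes slow processes seem inactive. Chemists meet this when they stop milling bulky reactants too soon and dismiss a workable copper catalyst.

For that error to arise, the effect being sought must develop after the reading. Marrow injury from linker cleavage by neutrophil proteases seems to do so, which is why testing it takes four weekly doses and readings on days 22 to 29. You, however, are varying hydrophobicity and asking about acute loss, which is just what the early screen detects.

Expect reticulocytes generally to fall further as hydrophobicity rises, probably through nonspecific uptake, although close neighbours may swap ranks. Proceed with one dose and compare each day 5 count with vehicle.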